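What were your cells going through just before you treated them? Muscle precursors that receive a DNA-carrying polymer while freshly detached often stay rounded and make few fibres, possibly from the combined stress. They fare better when the polymer is applied to an undisturbed, attached sheet.

Similarly, T cells in the membrane surrounding the mouse brain reportedly survive less well if the tissue is digested before hours of chemical stimulation. Digestion may weaken them, so the advice is to stimulate first. Both procedures seem to go worse when a demanding treatment follows the loss of a cell's normal surroundings.

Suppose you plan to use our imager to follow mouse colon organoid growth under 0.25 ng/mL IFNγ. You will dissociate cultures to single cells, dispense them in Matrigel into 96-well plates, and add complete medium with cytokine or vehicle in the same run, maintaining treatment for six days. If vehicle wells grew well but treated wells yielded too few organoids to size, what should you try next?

Once again, a stimulus would reach cells that had just been pulled apart, when their tolerance may be low. Dissociation matches the detachment or digestion, and IFNγ matches the polymer or stimulant. Sparse wells could lead you to abandon a dose that recovered cultures tolerate. Since you need to follow growth after plating, we suggest postponing treatment instead of moving it ahead of dissociation.

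Mechanically broken mouse small-intestinal organoids establish less well when given this dose at once, but normally when it comes 90 minutes later. Single colon cells may need longer. Plate in cytokine-free medium and compare dosing immediately, at 24 hours and at 48 hours, with matched vehicle wells. Cap each exposure at four days, as five can deplete small-intestinal stem cells. Adopt the shortest delay that preserves organoid counts, and if none does, lower the dose.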